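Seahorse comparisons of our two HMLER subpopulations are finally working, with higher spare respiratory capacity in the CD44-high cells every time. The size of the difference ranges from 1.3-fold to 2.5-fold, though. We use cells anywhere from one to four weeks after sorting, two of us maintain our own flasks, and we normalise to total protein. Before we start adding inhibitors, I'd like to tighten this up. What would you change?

I'd fix the time since sorting first. Sorted HMLER populations can drift back towards a mixture, so one-week and four-week cultures may be quite different. Plot your existing fold differences against days since sorting, coloured by operator, to see which matters more.

- Assay within a narrow window, say days 7 to 10, and run CD44/CD24 flow on sister cells that day. Set a purity threshold beforehand, such as 90%.
- Share one medium batch and split schedule, harvest at about 70% confluence, and feed the day before. Each person should handle both populations. If purity falls, check the medium, since attached CD44-high cells can turn epithelial in mammosphere medium. Complete medium with 10% serum can keep both populations stable, though this varies between labs, so confirm by flow.
- Normalise to nuclear counts, since protein per cell may differ between states. Keep protein as a cross-check, and aim for even monolayers.
- Titrate FCCP for each population over roughly 0.25 to 2 µM, because too little or too much underestimates spare capacity. Use single-use aliquots.
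- Standardise the assay medium, typically 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4, with 45 to 60 minutes at 37°C without CO2.

Then run three independent sorts, with both populations on each plate and at least six wells each. Compare basal and maximal OCR too, since a small spare capacity in the denominator makes ratios noisy. When you add inhibitors, include vehicle controls for both populations on every plate.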